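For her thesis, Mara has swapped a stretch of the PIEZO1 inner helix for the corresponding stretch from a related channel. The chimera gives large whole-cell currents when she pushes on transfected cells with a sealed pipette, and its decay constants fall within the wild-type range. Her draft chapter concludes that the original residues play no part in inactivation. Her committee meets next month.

**1. Why should Mara first record the chimera under pressure clamp, although it looks normal?**

Her assay can miss the very defect she wants to exclude. The pipette stays put, but the cell yields and the force dwindles. Channels probably close for that reason as well as through inactivation, so a badly impaired chimera could mimic wild type. For now, she can say only that decay after poking showed no detectable difference.

**2. How should she make the measurement?**

She should patch chimera and wild-type cells in cell-attached mode at −60 mV, with high potassium in the bath to cancel the resting potential. Each sweep needs one second at +5 mmHg followed by 500 ms of suction, progressing in 5 mmHg increments to around −80 mmHg. Recovery between sweeps can take ten seconds.

Next, she should fit normalised peak current against suction magnitude P using I/Imax = 1/(1 + exp((P50 − P)/k)). The curves expose any change in sensitivity and identify three pressures close to saturation, often between −50 and −60 mmHg. Over those three, she averages the ratio of peak to final current and tests the difference between constructs. Wild type typically retains about a fifth of its peak, and retaining about half suggests a substantial defect.

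**3. What else must hold before she keeps her conclusion?**

Availability must match too, because adaptation of the patch can also reduce current. She should divide a −60 mmHg peak evoked straight after 500 ms at −20 mmHg by one evoked from rest. A ratio closer to one than wild type's means fewer channels inactivated. She should also run six-pulse trains, each pulse lasting 250 ms at −60 mmHg, varying the intervals from 50 to 1000 ms between trains. Wild-type responses run down, while steady ones imply weak inactivation or very quick recovery.

Her chapter should specify the stimulus, since poking and stretch may gate the channel differently. Evidence for masking is not uniform across laboratories, and comparing her own two datasets will show whether it applies.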